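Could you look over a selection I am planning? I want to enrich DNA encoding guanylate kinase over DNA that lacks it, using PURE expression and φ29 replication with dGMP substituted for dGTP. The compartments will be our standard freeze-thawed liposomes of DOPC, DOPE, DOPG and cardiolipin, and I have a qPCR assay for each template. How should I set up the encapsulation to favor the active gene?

The standard move is to dilute the DNA until templates rarely share a liposome, but that only reduces co-encapsulation. In your system, kinase-free DNA replicates substantially even when the producers start in different liposomes, despite the charge on nucleotides.

Change the membrane to DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. With separately loaded populations mixed equally, this roughly doubles the ratio of active to inactive amplification in one round, although some inactive DNA still gets copied. Keeping these lipids on beads at −20 °C beyond two days can compromise the reaction, so coat fresh beads for your selection.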